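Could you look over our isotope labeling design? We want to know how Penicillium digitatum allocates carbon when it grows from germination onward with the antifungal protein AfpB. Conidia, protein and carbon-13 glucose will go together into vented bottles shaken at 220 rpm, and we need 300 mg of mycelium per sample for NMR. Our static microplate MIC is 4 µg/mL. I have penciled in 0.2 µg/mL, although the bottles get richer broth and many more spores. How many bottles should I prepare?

Settle the dose first, because yours, MIC/20, may leave every bottle empty. In strongly shaken cultures dosed at inoculation, roughly MIC/60 can stop growth, and half that can cost about 95% of the biomass, even with richer broth and more spores. The evidence is narrow, so test your own bottles.

Using unlabeled glucose and otherwise final conditions, run twofold dilutions from MIC/16 to about MIC/1,000, plus an untreated control. Extend the range until you find reproducible partial growth. Then divide 300 mg by the treated yield per bottle and round up.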